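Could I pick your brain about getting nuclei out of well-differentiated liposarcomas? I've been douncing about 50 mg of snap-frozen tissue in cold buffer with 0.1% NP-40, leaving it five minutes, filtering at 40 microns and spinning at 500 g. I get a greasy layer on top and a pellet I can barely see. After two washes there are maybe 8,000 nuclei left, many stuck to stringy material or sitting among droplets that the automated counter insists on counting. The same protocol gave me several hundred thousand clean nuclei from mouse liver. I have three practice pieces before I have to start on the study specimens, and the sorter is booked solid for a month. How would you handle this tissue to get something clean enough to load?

I'd use more tissue and fewer washes, since fatty tumor has far fewer nuclei than liver.

1. Mince 200 to 400 mg, favoring solid areas, and dounce gently in 2 to 3 mL of your buffer with RNase inhibitor (0.2 U/µL).
2. Filter at 100, then 40 microns.
3. Spin at 500 g for five minutes at 4°C in a swinging bucket. Remove the fat first, then transfer the pellet to a clean tube.
4. Wash once in PBS with 1% BSA and inhibitor.
5. Count with DAPI, which ignores droplets. DAPI-positive strings are leaked chromatin, so shorten lysis. Unstained strings are probably collagen, so refilter.

Use one practice piece for this, one for two-minute lysis, and one for an iodixanol cushion if droplets persist. Even 8,000 clean nuclei are loadable.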